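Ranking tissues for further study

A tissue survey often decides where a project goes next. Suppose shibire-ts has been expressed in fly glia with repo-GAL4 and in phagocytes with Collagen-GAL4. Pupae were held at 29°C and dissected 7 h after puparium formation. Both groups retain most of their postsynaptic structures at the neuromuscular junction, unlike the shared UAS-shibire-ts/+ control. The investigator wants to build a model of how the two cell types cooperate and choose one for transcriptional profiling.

The choice depends on how much arrest shibire adds to each driver's own background. The repo-GAL4 stock can arrest about half to two-thirds of junctions by itself, whereas Collagen-GAL4 alone may arrest almost none. Similar totals can thus conceal very different effects, and a shared UAS control cannot distinguish them. Establish each effect before ranking the tissues.

1. For each tissue, start driver × UAS-shibire and driver × background strain alongside UAS-shibire × background strain. If incubator space is limited, study fewer tissues at once and retain all three crosses.
2. In that first round, also measure the baseline of another glial driver, such as Gliotactin-GAL4.
3. Keep the cultures at 18°C, then transfer white prepupae of all genotypes to 29°C together.
4. At 7 h, examine muscle 4 of segment A3. Continuous Dlg around boutons, without filopodia, indicates postsynaptic arrest. Two or more distinct, linked HRP-positive boutons indicate presynaptic arrest. Tabulate these separately.
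5. Calculate excess arrest = experimental proportion − higher control proportion. Obtain confidence intervals that treat each animal as a cluster.
6. Backcross or replace any driver with a high baseline. A background of two-thirds leaves only one-third available for an effect, whatever the sample size.
7. Confirm each effect with an independent, low-baseline driver, and use developmental landmarks to exclude a general delay.

Commit the profiling effort to a tissue whose effect survives these checks. A small excess over a high baseline leaves the tissue's importance unresolved. Excess values also cannot enter the model as shares of the dismantling work, and they do not demonstrate engulfment. The baselines mentioned here rest on limited evidence and may change with stock and temperature, so only locally measured values belong in the calculation.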